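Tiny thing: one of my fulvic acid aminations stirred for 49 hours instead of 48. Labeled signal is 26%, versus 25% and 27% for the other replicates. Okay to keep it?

Yes, keep it. An extra hour is only about 2% of the reaction time, and 26% sits right between your other replicates. Record the 49 hours in your notebook and include it with the others, which gives 26 ± 1% (mean and standard deviation, n = 3).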